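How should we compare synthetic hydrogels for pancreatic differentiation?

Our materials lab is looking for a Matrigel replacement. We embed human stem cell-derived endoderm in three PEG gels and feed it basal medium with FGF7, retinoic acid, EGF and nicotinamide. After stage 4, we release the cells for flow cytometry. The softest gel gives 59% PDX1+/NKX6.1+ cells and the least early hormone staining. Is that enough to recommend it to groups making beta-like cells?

Not yet, because your medium lacks a BMP inhibitor. Under those conditions, cells can express both pancreatic markers alongside intestinal genes, and the culture may respond very poorly to endocrine induction. Low early hormone staining is no sign of quality either.

Rerun each gel with CDX2 in the same panel and a definitive endoderm negative control. Gate on PDX1+/NKX6.1+ cells and report the percentage of that gate expressing CDX2. Don't rank by whole-sample CDX2, since productive cultures can have it in their NKX6.1-negative cells.

Where overlap is substantial, try 50 ng/mL Noggin for the whole of stages 2–4. You want the overlap to shrink while the double-positive population holds. Support for this fix is narrow, so verify it in your gels and your line.

Finally, put cells from each candidate and a Matrigel control through one common endocrine induction, and recommend a gel on C-peptide+/NKX6.1+ yield. Removing CDX2 is insufficient by itself. For example, LDN193189 given only in stage 2 can clean up the stain without delivering the gain that prolonged Noggin does.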